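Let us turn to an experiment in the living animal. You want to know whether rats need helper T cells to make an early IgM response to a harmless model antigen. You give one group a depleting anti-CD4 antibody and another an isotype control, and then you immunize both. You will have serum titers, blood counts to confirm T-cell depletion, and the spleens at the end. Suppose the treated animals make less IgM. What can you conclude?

You cannot yet credit the T cells, because your antibody also binds some of the cells that make IgM. In a rat, most marginal zone B cells carry CD4 themselves, and nearly half carry about as much as a helper T cell. Your mouse training will not warn you, since those cells are negative in mice. So plan for the possibility that you have removed much of the marginal zone population and left the follicular B cells standing.

How do you find out? Begin with untreated splenocytes, and test your depleting clone on marginal zone and follicular cells separately. Pick out marginal zone cells as CD45RA-positive and HIS57-bright, or by high IgM with low IgD. Please do not use CD1d alone, because macrophages and dendritic cells shine just as brightly. If the binding surprises you, repeat with another clone, use both definitions, and exclude anything positive for CD11b/c or OX-62.

Next, take the spleens from both groups and count T cells using CD3 or TCR staining. A CD4 signal alone does not identify a T cell here.

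Now comes the step that matters most. Count both B-cell subsets in absolute numbers, with no CD4 exclusion gate. For each subset, divide the number per treated spleen by the number per control spleen. If the marginal zone ratio is far below the follicular ratio, you have selective B-cell loss, and that is a competing explanation for your titers.

Finally, look at sections co-stained for CD4 and either IgM or HIS57. In controls, expect CD4 on T cells around the arteriole, B cells in the marginal zone, and macrophages and monocytes in the red pulp, with follicles largely blank. Then ask whether treatment has thinned the marginal zone.

Remember that depletion of these B cells is a prediction from staining, and what CD4 does on them is unknown. That is why you count them.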